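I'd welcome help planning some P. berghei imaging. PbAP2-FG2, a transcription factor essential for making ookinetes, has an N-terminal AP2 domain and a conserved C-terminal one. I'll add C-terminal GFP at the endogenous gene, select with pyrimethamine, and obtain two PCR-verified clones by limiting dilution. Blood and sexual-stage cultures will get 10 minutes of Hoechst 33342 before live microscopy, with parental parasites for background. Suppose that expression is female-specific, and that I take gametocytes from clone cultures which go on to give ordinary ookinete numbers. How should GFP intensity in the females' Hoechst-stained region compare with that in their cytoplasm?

I start from what the protein has to do. An AP2 transcription factor works on chromosomal DNA, so it should accumulate in the nucleus unless something about the fusion or the imaging interferes.

My first concern is that GFP sits beside a conserved C-terminal domain and could disrupt folding, partner binding or nuclear retention. But the protein is essential for making ookinetes, and these clones make ordinary numbers. Blood stages are haploid, the endogenous copy is tagged, and the lines are verified clones, so there should be no untagged copy covering for a defective one. For serious mislocalisation to go unnoticed, a small nuclear fraction would have to do the whole job while most of the protein sat elsewhere. I see nothing pointing to that.

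Next I wonder about cleavage, which could leave a working factor and release GFP throughout the cell. Most of the fusion would need to be cut to erase the contrast, because the nucleus is small and concentrates whatever remains intact. As a rough illustration, if it occupies a tenth of the cell and holds only half the GFP, it is still nine times as concentrated as the cytoplasm.

Finally, I consider the optics. Autofluorescence and blur will reduce the measured contrast, but the parental parasites give me the background. The female's Hoechst signal can be faint and compact, so the GFP may extend slightly beyond it, and ten minutes of staining is unlikely to drive the factor out of the nucleus.

I therefore expect GFP to be clearly brighter in the females' Hoechst-stained region than in their cytoplasm, probably severalfold as a rough estimate, with the cytoplasm near parental background. Both clones should show this nuclear pattern, while males and asexual stages show no specific signal.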